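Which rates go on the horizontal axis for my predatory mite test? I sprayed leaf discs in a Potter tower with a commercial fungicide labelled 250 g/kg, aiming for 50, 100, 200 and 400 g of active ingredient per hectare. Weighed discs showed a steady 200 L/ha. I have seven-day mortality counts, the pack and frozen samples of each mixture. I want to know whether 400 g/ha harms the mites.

Rates like yours come from multiplying the product applied by the content printed on the pack. Your weighings establish how much liquid landed, but they cannot tell you what was in it. Actual content may be roughly a quarter lower or over a third higher than stated, which moves all four rates together. That range rests on limited evidence, so you cannot borrow a correction from it.

Send three representative portions of your pack for validated chromatography against a certified standard, and check recovery and agreement. Send the frozen mixtures too. Unless you stored spiked controls with them, a low reading could also reflect storage losses, which the pack result will help you judge.

Then plot delivered g/ha, calculated as measured g/L × measured L/ha. If your top mixture held 1.6 g/L instead of 2.0, for instance, you tested only 320 g/ha. Good survival would then leave 400 g/ha untested, and you would need another spray. Next time, assay the pack before mixing.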